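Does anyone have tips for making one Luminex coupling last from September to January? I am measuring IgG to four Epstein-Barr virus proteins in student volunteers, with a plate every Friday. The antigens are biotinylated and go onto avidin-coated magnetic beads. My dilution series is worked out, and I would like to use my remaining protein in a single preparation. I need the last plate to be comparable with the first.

Freeze the beads at −80°C in single-use aliquots as soon as you have loaded and blocked them. Your normal storage buffer will do, without glycerol, because these beads tolerate being frozen and thawed once. Each Friday, thaw one aliquot per region, pool them and discard what remains. Months in the fridge can push biotinylated antigens' signals either way, beyond the reach of one correction factor. Support for lengthy frozen storage is mostly practical experience, so compare frozen with unfrozen beads after 24 hours and watch each antigen's control serum reading through January.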